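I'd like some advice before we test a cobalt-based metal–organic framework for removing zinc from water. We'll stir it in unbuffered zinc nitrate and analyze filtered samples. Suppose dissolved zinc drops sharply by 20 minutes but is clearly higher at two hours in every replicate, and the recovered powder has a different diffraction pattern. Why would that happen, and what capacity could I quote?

Your solid may be capturing zinc and then letting some go. ZIF-8 can do this in copper chloride, though laboratories' results disagree, so it remains a possibility to verify for your material.

Even with copper, the reason isn't established. A transforming framework might shed weakly held metal. Alternatively, dissolving framework might raise the pH and precipitate metal that later redissolves or slips through the filter. Your diffraction change would not prove release, because a chelating sorbent can change phase and retain its metal.

Start by refiltering a late sample through finer pores. If the extra zinc disappears, improve your separation. If it remains, that indicates release, and the 20-minute value overstates what the solid keeps.

Then track zinc and pH in triplicate, beside a solid-free control, at several times over the first two hours and again the next day. Continue until zinc holds steady. Multiply the difference between initial and steady concentrations by the volume, and divide by the mass you added. Quote that as capacity, and describe any earlier maximum as temporary.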